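Small, dense and full of vacuoles: that is how adult lung organoids can look when you remove their growth signals and drug them into differentiating. Their markers are excellent, but intact cells are hard to recover. We don't know why. Keeping the growth signals gives more workable cultures.

Now picture a steel impactor, driven magnetically through frozen, dried root. At the fastest setting the powder can come out coarser than at a moderate one, probably because each stroke is interrupted. In both methods, the best result lies short of full force.

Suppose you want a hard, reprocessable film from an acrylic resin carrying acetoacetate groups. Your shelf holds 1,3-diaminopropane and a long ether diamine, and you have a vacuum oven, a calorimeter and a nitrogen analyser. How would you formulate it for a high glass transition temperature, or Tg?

You must decide how strongly to push a reaction, and the strongest push may encourage a rival process. Pouring in diamine is your starved medium or your fastest stroke. Trust it, and you might sacrifice Tg while nitrogen, like those markers, reports success.

Neither example tells us which bottle is risky. We know that from polyglycerol networks, where long diamines give a Tg plateau but diaminopropane gives a peak and decline. Left attached at one end, it probably rings shut on its own enamine. That six-membered aminal withstands stripping and retains nitrogen without bridging chains.

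Suspect the same in your acrylic. Use the long diamine if its Tg suffices. Otherwise, start diaminopropane at 1.0–1.2 amine groups per acetoacetate, sample closely up to 2.5, and confirm your best film by swelling or rubbery modulus.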